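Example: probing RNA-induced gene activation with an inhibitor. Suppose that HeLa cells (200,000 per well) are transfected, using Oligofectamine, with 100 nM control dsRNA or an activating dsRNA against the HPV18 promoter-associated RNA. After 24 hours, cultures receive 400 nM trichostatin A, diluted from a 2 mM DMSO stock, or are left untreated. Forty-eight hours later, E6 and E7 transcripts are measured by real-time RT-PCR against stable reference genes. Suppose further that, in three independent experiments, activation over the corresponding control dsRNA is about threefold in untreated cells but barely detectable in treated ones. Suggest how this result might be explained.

I first wonder about DMSO, since the untreated cultures receive none. Diluting 2 mM to 400 nM is 5,000-fold, leaving 0.02%, roughly fifty times below levels that commonly disturb transcription. That is very unlikely to erase threefold activation.

Trichostatin A, by contrast, is at roughly a hundred times its inhibitory concentration for sensitive deacetylases and acts within hours. Transfection is largely finished before it arrives, while RNA activation typically develops over one to three days, so the drug covers the relevant period even with some decay.

Could toxicity explain the loss? I would expect growth arrest and some death after 48 hours at this dose. However, both dsRNA groups receive the drug and the reference genes are stable, so cell loss alone should largely cancel. Survival would have to be strongly biased against responding cells to remove the effect.

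My likeliest explanation is that activation depends on the acetylation state of the promoter's chromatin or its regulators, which trichostatin A overrides. I would compare the two control dsRNA groups directly. If the drug alone raises E6 and E7 about threefold or more, it probably leaves no room for further activation. If their levels stay unchanged or fall, deacetylase activity is probably needed, directly or indirectly, for the response.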